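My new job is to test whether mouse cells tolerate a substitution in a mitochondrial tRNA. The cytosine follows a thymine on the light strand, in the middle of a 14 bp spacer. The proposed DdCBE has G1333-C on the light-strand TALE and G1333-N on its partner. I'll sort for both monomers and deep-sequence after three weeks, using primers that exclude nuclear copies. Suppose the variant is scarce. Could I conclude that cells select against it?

Nuclear pseudogenes could dilute the mutant reads, but the primers deal with that. My difficulty is that I'd be inferring removal of something made by a two-piece enzyme, with the pieces tried in only one arrangement. Their positions probably govern which side of the substrate the enzyme faces, so scarce product may mean that little was ever made.

With this split, the favoured strand is the one recognised by the TALE carrying G1333-N. Here that's the heavy strand, and my target is on the light. I could call a harmless variant deleterious because I installed it badly. So no, I couldn't conclude that.

I'll put G1333-C on the heavy-strand TALE and G1333-N on the light-strand TALE, and compare both versions in sorted cells at one week. Only a decline from a measured starting level would suggest selection. Since mutations elsewhere could also cause a decline, I'll sequence the whole mitochondrial genome. If off-target editing is high, I'll reduce expression with a 3′ ribozyme and T2A linkage, which together can reach background, and measure the starting level again.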